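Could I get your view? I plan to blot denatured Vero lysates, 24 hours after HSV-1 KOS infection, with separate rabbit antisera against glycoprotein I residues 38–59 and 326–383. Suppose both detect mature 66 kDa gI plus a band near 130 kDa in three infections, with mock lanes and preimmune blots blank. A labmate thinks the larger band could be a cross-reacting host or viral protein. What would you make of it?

I'd read the 130 kDa band as a species containing gI. Cross-reaction is a reasonable first thought for an unexpected band, but it fits your results poorly.

Take a host protein first. The mock lanes are blank, so it can't be an ordinary Vero protein that the sera happen to recognise. It would have to appear only on infection, which leaves an induced host protein or another viral one.

Either could fool one antiserum. But yours were raised separately against two non-overlapping stretches, more than 250 residues apart. An unrelated protein would have to mimic both, or two different proteins would each have to cross-react with one serum and happen to run at the same position. Those are considerable coincidences, whereas anything containing full-length gI carries both sets of epitopes automatically.

Could something be binding rabbit antibodies regardless of their specificity? That is worth a thought with HSV-1, because gE and gI form an Fc receptor that binds rabbit IgG. However, that binding depends on folded protein, and your samples are denatured. More decisively, the preimmune sera contain IgG too, and those blots are blank, which also rules out the secondary antibody as the source. Seeing the band in three infections makes a one-off preparation mishap unlikely as well.

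What the blots don't tell you is what makes it so large. Twice 66 is 132, so a dimer that survives your sample preparation is a natural candidate, but gI tightly linked to another protein, or a heavily modified form, could run there too. Apparent masses of glycoproteins are too approximate to choose among those.

I'd go ahead and describe it as an approximately 130 kDa form of gI, recognised by antisera against both the N-terminal and C-terminal regions, with its exact composition left open.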